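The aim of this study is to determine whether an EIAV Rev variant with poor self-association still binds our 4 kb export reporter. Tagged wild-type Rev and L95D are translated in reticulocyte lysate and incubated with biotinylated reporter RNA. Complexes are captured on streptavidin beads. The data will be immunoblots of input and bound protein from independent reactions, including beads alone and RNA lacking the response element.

We will compare unmodified L95D directly with wild type, after dividing each background-corrected bound signal by its own input. This keeps unequal translation from being mistaken for altered binding. Beads alone will define background, and only exposures within the linear range will be used.

We considered whether a different mutant was needed. In cellular export assays, L95D's poor nuclear localization makes it fail regardless of a transcript's need for multimers. Such assays require a C-terminal SV40 nuclear localization signal on L95D, or the normally localized but milder E109K. Our proteins are made and assayed in lysate, where both have equal access to the RNA, so the constructs will be used as they are.

Binding will be called specific when recovery with the intact reporter consistently exceeds recovery with RNA lacking the element. We will report mutant recovery relative to wild type, with a confidence interval across independent reactions. Lower recovery will not automatically be read as lower affinity, because fewer Rev molecules may occupy each RNA. Conclusions will concern binding to this reporter.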